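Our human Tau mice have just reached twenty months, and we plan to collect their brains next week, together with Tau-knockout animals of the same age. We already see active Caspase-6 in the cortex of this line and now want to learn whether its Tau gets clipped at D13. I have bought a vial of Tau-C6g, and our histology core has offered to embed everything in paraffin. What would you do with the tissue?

Most people would stain sections and look for labelled neurons. However, Tau-C6g produces those in paraffin even without its epitope, so they would not demonstrate clipping. Freeze tissue for SDS-PAGE and immunoblotting.

Homogenize it in RIPA with protease and phosphatase inhibitors, and load about 20 µg per mouse. Alongside, run intact recombinant human Tau and 200 ng portions treated with 330 ng of active Caspase-6 at 37°C for one and four hours. Probe overnight at 4°C at a dilution that recognizes only the treated portions. Evidence of cleavage is a Tau-sized band that neither knockout brain nor intact Tau shows.

Prepare for a negative result too. Heat some transgenic lysate to 95°C for five minutes, centrifuge, acetone-precipitate the soluble fraction, and digest 100 µg in caspase buffer. On parallel blots, loss of Tau12 signal with total Tau preserved supports successful cutting. Tau-C6g can miss even this material, and its sensitivity in vivo is unestablished, so absent bands cannot show that your mice lack the fragment.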